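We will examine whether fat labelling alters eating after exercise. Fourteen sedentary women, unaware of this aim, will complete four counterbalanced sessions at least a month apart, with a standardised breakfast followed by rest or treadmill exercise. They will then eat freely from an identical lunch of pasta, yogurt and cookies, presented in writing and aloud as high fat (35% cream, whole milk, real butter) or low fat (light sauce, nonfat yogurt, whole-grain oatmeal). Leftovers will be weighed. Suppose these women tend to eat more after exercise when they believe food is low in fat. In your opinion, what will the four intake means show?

The supposed effect depends on what the women believe, so I first wonder whether descriptions can change that belief when the food is identical. If the lunch tasted the same and they ignored the wording, the two labels would give the same intake. But the descriptions are concrete, are delivered both in writing and aloud, and concern foods that commonly come in richer and lighter versions. Fat content is hard to judge by taste without a side-by-side comparison, and the visits are at least a month apart. Most of the women would have to disbelieve the labels for the effect to vanish, which seems unlikely when they don't know the aim. A few sceptics would only shrink it, and ratings of perceived fat at the final debriefing could check this.

I also wonder whether the wording changes expected tastiness, since real butter and cream may sound more appealing than light sauce. That could shift intake under one label, but it should act on both rest and exercise days. It would therefore largely cancel when I compare the exercise effect between labels. Likewise, any brief loss of appetite after the treadmill should apply under both descriptions.

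I expect the highest mean intake after exercise with the low-fat description. It should exceed both rest with the low-fat description and exercise with the high-fat description, while the other three means probably lie fairly close together. The two rest means need not be identical, because the label may have some effect of its own. The defining result is an interaction, with exercise minus rest being larger under the low-fat label than under the high-fat one. Since the food is the same, that pattern should appear in both grams and actual calories, although the supposition doesn't tell me whether the extra eating will repay the cost of the exercise.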